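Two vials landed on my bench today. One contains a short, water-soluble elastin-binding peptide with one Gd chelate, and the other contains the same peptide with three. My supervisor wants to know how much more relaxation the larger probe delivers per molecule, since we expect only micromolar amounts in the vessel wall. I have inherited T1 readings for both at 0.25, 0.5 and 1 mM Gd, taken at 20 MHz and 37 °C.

Dividing one fitted slope by the other would assume that each probe has a fixed relaxivity. Yet even a soluble peptide can self-associate, tumble more slowly and relax water better as its concentration rises. If that doubled the monomer's r1, I would underestimate the larger probe's advantage by half. These three concentrations could easily hide it, so above all I need a wider range and a value for every tube.

First, I will assay both stocks for Gd and prepare each at 0.02, 0.05, 0.1, 0.25, 0.5, 1, 1.5 and 2.5 mM Gd, as solubility allows.

Second, I will measure T1 under identical conditions, replicating the blank and the lowest concentrations. Down there, a 1% error in the rates becomes roughly 5% in r1, and a biased blank produces a false trend proportional to 1/c.

Third, I will work out r1(c) = [1/T1(c) − 1/T1(buffer)]/c, in seconds and mM Gd, and plot it against log concentration with error bars. A flat plot justifies the usual fit. A rising one means I must show the curve and label every quoted value with its concentration. The dilute plateau then represents unassociated probe. If there is no plateau, my lowest reliable value is a probable upper bound.

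Fourth, I will multiply r1 by one or three to get relaxivity per molecule, and compare the probes as close to tissue levels as I can measure.

Finally, if the monomer matches or beats the multimer per Gd, I will suspect association and try to measure a concentrated tube across field strengths. Even a small hump near 40 MHz would support slow assemblies, although a flexible multimer may show none.

The evidence for association comes from relaxation data on a few peptides, without direct sizing, so each compound needs its own test. My buffer comparison also will not establish bound relaxivity or contrast in the vessel wall.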